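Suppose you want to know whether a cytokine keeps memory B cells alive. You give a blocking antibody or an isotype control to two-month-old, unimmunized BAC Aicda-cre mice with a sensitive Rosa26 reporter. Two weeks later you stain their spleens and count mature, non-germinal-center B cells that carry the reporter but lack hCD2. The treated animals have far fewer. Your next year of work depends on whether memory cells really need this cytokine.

Start with your control mice, and divide the percentage of labeled transitional T2 cells by the percentage of labeled mature non-germinal-center cells. If labeling is constant and survival equal, a result near one says that development could explain most of the label. Those cells stay marked as naive adults, even after you gate out transitional cells, so your antibody may simply have depleted naive cells. Recount absolute numbers using independent evidence of memory, such as switched isotype, although you will miss some real memory. Laboratories disagree about this background, so test it in your colony.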